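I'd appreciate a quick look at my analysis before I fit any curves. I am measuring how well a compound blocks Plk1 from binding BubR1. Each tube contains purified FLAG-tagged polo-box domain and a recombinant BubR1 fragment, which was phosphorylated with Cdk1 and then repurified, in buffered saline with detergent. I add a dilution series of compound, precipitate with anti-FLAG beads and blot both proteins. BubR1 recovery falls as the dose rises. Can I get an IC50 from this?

The natural first move is to normalize BubR1 to bait and fit the decline, and here that is correct.

BubR1 can mislead when mitotic cells are treated, because inhibiting Plk1 can erode its docking phosphorylation, probably by lowering Cdk1 activity. Reports on that effect are mixed, so in cells you would check for it with a compound-resistant bait and read phosphorylated PBIP1. Your fragment, however, was phosphorylated beforehand and repurified. The tubes contain no kinase, ATP or phosphatase, so the compound has no way to change priming.

Go ahead as planned:

1. Confirm that both signals lie within the linear range of detection.
2. Subtract the BubR1 signal on beads without bait, then divide by precipitated polo-box domain to obtain R.
3. Calculate inhibition at each dose as 1 − R(compound) / R(vehicle), keeping the solvent concentration constant.
4. Fit inhibition against log concentration using independent replicates.

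State the protein concentrations alongside the IC50, since its value depends on them. You need neither a different partner nor a mutant for this assay.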